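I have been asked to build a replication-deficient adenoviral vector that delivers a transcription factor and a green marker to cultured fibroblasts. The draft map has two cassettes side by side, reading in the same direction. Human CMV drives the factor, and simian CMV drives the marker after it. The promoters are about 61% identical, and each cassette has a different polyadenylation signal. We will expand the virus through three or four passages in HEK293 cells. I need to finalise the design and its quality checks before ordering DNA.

I should change one promoter before ordering. Although 61% sounds comfortably different, human and simian CMV can recombine during virus growth, probably through short conserved stretches. The factor lies between them and could be nearly gone within three passages, whatever the polyadenylation signals. I would still see a correct plasmid sequence, a good titre and green cells.

I will pair human CMV with the unrelated human EF1α promoter, keep the different polyadenylation signals, and accept some loss of expression.

Next I will choose a digest that releases the factor as its own fragment and distinguishes the full genome from one carrying only the marker. I will run DNA from purified virus at the working passage beside the parental plasmid, looking for new bands and a factor band that is weak relative to the backbone. For dosing, I will divide the qPCR factor/backbone ratio in virus by that in plasmid, which gives an upper bound on the intact fraction.

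The evidence covers very few constructs, so my redesigned vector needs these checks too.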